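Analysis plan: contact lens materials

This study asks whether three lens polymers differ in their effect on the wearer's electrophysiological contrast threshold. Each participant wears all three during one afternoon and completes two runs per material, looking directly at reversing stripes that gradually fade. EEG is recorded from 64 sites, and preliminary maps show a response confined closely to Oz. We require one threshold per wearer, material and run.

Reference every channel to the mean of Oz, O1, O2, POz and Iz, after repairing faulty electrodes. This approximates a Laplacian, canceling the regional background that a whole-head average would leave behind. Some response is also lost, but a focal peak can survive much better than shared noise, making contrast thresholds more repeatable. We will read thresholds from the single electrode with the best mean z over the higher-contrast half of the sweep. Because the benefit in lens testing is unverified, we will report z-scores and between-run agreement under both references.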